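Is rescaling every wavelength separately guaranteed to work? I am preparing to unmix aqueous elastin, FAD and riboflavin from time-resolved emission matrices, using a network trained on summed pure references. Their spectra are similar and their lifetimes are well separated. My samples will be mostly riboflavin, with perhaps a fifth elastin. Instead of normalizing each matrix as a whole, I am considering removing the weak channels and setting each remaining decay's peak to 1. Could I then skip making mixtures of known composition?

A channel's decay keeps its shape when an error merely multiplies it, so scaling its peak to 1 cancels that error. Distorted decay shapes remain uncorrected.

So no, it is not guaranteed. It is known to work only for aqueous, elastin-rich mixtures of your compounds on one spectrometer, and yours are riboflavin-rich. It also sacrifices spectral shape and amplifies noise at low counts.

It is still the right starting point. With whole-matrix normalization, a network can look nearly flawless on sums while missing real fractions by about ten percentage points and almost erasing a minor component. The intensity pattern across wavelengths is probably to blame.

Sum before scaling, set the cutoff from your own signal, and treat real and synthetic data identically. Make three to five known mixtures, including your expected composition and an elastin-rich one. Compare both normalizations with and without weak channels, then confirm the winner on a fresh mixture. If you cannot make any, use your proposed correction, cross-check with brightness-corrected lifetime phasors, and report the fractions as unvalidated.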